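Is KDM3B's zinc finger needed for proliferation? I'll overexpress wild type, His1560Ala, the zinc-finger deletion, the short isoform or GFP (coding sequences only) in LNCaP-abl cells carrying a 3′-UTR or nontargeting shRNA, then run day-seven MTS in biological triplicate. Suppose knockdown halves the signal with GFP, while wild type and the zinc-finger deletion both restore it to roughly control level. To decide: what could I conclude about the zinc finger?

I'll start with whether the rescue means what it seems to. The hairpin targets the 3′ UTR, so the coding-only constructs escape it. GFP leaves the signal halved while wild type restores it, which ties the defect to KDM3B loss and gives me a clear window for judging the deletion.

My first worry with a deletion is that the protein might be unstable or poorly expressed. That would matter if it failed to rescue, but here it succeeds, so enough functional protein was evidently made. I would keep that concern for His1560Ala or the short isoform if either fails.

The opposite worry is that overexpression hides a partial defect. If the finger improved chromatin binding severalfold, a severalfold excess of protein might compensate. That is plausible, and a blot against endogenous KDM3B would show how much room there is for it. It limits what I can say about efficiency at normal abundance, but the protein would still be doing the job without its finger.

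I also wonder whether the constructs simply raise the MTS signal regardless of knockdown. They would have to roughly double it and happen to land at control level, which seems unlikely. My nontargeting arms test this directly, since such a boost should appear there too.

So I would conclude that the zinc finger is not required for overexpressed KDM3B to support LNCaP-abl proliferation, as measured by day-seven MTS in knockdown cells. I would not extend that to other KDM3B functions or claim that the deletion is fully equivalent to wild type at endogenous levels. Whether catalysis is needed is a separate question for the His1560Ala arm.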